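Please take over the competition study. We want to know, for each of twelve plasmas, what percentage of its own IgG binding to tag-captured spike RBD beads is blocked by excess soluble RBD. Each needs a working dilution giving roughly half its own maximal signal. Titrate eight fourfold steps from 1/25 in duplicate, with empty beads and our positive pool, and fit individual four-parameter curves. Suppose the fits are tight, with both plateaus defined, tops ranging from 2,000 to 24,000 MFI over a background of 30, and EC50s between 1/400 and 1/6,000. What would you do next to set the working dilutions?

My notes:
The twelvefold spread in tops is what catches my eye. These are the same beads, so the plasmas must be loading different amounts of detectable IgG at saturation, perhaps through epitope coverage, subclass or competing isotypes. That would matter if I were comparing absolute binding. Here each plasma is divided by its own unblocked signal, so the scale cancels. A shared MFI target would actually put them at very different positions on their curves.

Does the weakest leave enough room to measure blocking? Half of 2,000 is about 1,000 MFI against a background of 30. Ninety percent inhibition would still leave around 130, and a ten-unit error in background moves the answer by about one percentage point. That is ample. The strongest will sit near 12,000, well below a signal the reader has already recorded.

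Nor am I extrapolating. Eight fourfold steps run from 1/25 to 1/409,600, so the EC50s have at least two steps on the concentrated side and three on the dilute side. Both plateaus are defined and the fits are tight. Near the midpoint of a curve of ordinary slope, a 20% dilution error shifts signal by only about a tenth, and both competition arms would share it. A finer titration would buy me nothing useful.

Could the least diluted plasma swamp the competitor? Total IgG at 1/400 is roughly 170 nM, and even if a generous 1% recognises RBD, that is only a few nanomolar in binding sites. Soluble RBD at a few hundred nanomolar would exceed that about a hundredfold, so the fifteenfold range of dilutions is no obstacle to achieving excess.

I'm confident these curves already give me what I need. I'll use each plasma's own fitted EC50, rounded to a convenient pipetting value, as its final in-well dilution. Then I'll go straight to the paired wells with and without soluble RBD, and report the background-subtracted percentage blocked for each of the twelve.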